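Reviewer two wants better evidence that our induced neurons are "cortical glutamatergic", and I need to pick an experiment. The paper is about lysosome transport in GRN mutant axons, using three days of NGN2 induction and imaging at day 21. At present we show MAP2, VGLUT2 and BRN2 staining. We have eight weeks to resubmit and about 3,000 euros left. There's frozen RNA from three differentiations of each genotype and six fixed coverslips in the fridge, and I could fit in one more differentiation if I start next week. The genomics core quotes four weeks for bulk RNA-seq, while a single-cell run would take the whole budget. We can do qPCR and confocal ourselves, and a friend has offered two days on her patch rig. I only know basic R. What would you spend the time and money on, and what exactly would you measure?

I would send the six frozen RNA samples for bulk RNA-seq this week and use the coverslips to show what fraction of cells is cortical. That is your weak point, because VGLUT2 and BRN2 also occur outside the cortex. Skip single-cell, which leaves no money and a heavy analysis.

Check RNA integrity, then request poly(A) libraries at 20 to 30 million reads each, with a gene count table delivered. Allow roughly 1,500 euros, subject to the quote. Plot log TPM for cortical markers (FOXG1, EMX1, TBR1, SATB2), glutamatergic markers (SLC17A6, SLC17A7), inhibitory markers (GAD1, GAD2) and off-target fates (PRPH, POU4F1, ISL1, PHOX2B, HOX genes). Basic R is enough, and this also shows whether the genotypes match in identity, which matters most for your transport result. Keep some RNA for immediate qPCR of FOXG1, TBR1 and PRPH as an early warning. A wider qPCR panel is your fallback if the core runs late.

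Spend about 900 euros on antibodies. Assuming three coverslips per genotype, stain two for FOXG1, peripherin and MAP2, and one for TBR1 and MAP2. Test the antibodies first, on embryonic mouse brain if they cross-react, then score at least 200 neurons per coverslip blind.

Start the extra differentiation next week with the remaining money, for fresh day 21 staining and patching. Grow the patching coverslips on astrocytes to about day 35, since synaptic events are often sparse earlier. Record spontaneous EPSCs at minus 70 mV and block them with 10 µM NBQX, aiming for five or so cells per genotype. This supports "glutamatergic" only, so drop it first if time gets tight.

Be prepared for low FOXG1 and some peripherin, both common with NGN2 alone. In that case, show the data and call the cells "NGN2-induced glutamatergic neurons". That answers the reviewer directly, and your lysosome conclusions should stand provided the genotypes are comparable.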